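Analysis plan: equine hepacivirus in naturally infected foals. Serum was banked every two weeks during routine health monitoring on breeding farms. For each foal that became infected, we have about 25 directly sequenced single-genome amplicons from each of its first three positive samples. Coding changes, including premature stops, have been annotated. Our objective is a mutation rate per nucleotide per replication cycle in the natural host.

A stop enters a sample either through a fresh copying error or through inheritance from an older defective genome, probably sustained by intact genomes sharing its cell. Treating every affected sequence as fresh would overstate the rate, so our unit will be the independent event.

We will first test tryptophan codons for excess G-to-A changes in APOBEC3-preferred contexts. If editing is evident, its targets will receive a separate rate, and their repeats will be merged only where common descent is supported.

Other single-base stops will be called against the founder consensus and pooled across each foal's samples. Each combination of foal, founder lineage, position and substitution will add one to N, because coincidental matches are negligible among 75 genomes. T will sum the possible stop-creating substitutions at these sites over all genomes, duplicates included.

We will report μ = 3N/T, assuming equally likely substitutions, with an exact Poisson interval and an uncollapsed sensitivity estimate. Evidence for persistence in this virus is thin, so we will list each repeat with its dates and linked mutations.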